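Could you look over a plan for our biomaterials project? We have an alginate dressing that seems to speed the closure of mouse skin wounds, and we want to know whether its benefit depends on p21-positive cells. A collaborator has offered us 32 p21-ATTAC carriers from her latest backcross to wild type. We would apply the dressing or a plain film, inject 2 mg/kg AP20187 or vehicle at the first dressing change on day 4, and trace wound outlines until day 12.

Backcrossed carriers are heterozygous, and one dose may kill too few of their cells, making your dressing seem independent of them. Intercross these mice and fill all four groups with homozygotes, identified by an assay for both inserted and empty loci. Move the injection to just before wounding, since stored mRNA supplies p21 in about 90 minutes and the cells matter most early. Compare the dressing's benefit with and without ablation over days 1–3. Experience differs among labs, so verify the loss of dermal cells staining for p21 protein at 24 hours.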